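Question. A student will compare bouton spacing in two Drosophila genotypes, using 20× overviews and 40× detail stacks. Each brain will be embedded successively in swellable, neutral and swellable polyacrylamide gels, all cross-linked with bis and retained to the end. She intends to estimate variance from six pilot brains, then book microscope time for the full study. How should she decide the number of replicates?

Model answer. Her pilot will measure the variability of a preparation in which each network forms within an older one. Whenever an old network carries unspent reactive ends, a new one can attach to them, and the two can no longer move independently.

Bis that has reacted only once supplies such ends as dangling vinyl groups. Bonds through them probably make expansion smaller or less even, although the effect in fly brain needs testing. She could mistake that scatter for biological variation and book too many brains, while replication would leave any systematic distortion uncorrected.

She should therefore settle the preparation first, by exhausting the vinyl groups before each new casting. After each of the first two gels, she should incubate in 0.2% APS and 0.2% TEMED in monomer-free water for 2.5 hours at 37 °C, then wash for 30 minutes warm and 30 minutes at room temperature. She should compare treated and untreated brains for label survival and registration error, and calculate replicates from a pilot of the procedure she adopts.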